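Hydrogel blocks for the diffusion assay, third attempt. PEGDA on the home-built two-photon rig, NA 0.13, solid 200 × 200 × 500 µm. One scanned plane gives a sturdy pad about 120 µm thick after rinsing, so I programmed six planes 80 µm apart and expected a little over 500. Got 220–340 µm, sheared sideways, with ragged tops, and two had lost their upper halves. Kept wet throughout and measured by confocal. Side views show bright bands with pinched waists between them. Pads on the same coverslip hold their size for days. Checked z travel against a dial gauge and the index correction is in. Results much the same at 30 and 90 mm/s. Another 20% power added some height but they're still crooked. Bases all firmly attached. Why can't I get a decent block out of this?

Your planes are most likely too far apart to bond properly. The bright bands are probably well cured cores, and the waists weak gel that shears or tears during rinsing. The 120 µm pad can overstate the usable spacing several times over because it includes the voxel's weakly cured ends and any swelling, and the glass supports it. Extra power lengthens the voxel a little, which adds height, but neither that nor slower scanning is likely to bridge so wide a gap.

Try 20 µm spacing, which means 21 planes over the same span. The limit depends on your gel, so on one coverslip, compare 10, 15, 20, 30, 40 and 80 µm at your original power and 90 mm/s. After rinsing, take the largest spacing that gives straight blocks with no banding in side view, then adjust the plane count for the swollen height. If the finest stacks bubble or spread, lower the power slightly. To recover time, keep that spacing and test faster scans.

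If the waists disappear but the tops remain ragged, suspect dose loss with depth and ramp the power for the planes farthest from the objective. If uniform blocks still lean, add a second pass or raise the PEGDA concentration, though both will alter diffusion.

Check uniformity with a fluorescent tracer before the assay, since residual bands could act as fast paths. For plain blocks like these, UV exposure through a photomask with a 500 µm spacer is a good fallback that avoids layers altogether.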